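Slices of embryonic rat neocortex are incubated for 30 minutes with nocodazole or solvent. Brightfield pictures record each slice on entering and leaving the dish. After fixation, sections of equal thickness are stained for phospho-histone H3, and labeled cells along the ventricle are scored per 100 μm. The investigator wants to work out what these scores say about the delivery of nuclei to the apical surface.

Most people would first divide treated density by control density and call the shortfall blocked migration. Consider what that quotient contains.

A region bounded by two landmarks holds N mitoses along length L, giving D = 100N/L. Let the drug change mitotic number by a factor f and length by a factor s. Then:

D(treated) = 100fN/(sL) = D(control) × f/s

The quotient therefore measures f/s. As nocodazole thins the wall, s can reach roughly 1.2–1.3, giving a quotient near 0.8 even when f is 1. Rearranging isolates the change in number:

**f = s × D(treated)/D(control)**

Obtain s by tracing the apical curve between identical landmarks in the brightfield pictures, then dividing the treated after/before ratio by the solvent ratio. Present both raw and corrected densities with s, propagating its error.

Equal spreading perpendicular to the section dilutes cells again, requiring s². Mean endfoot area tests for this and independently checks expansion, which matters because reports vary between labs.

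Finally, f reflects both arrival and mitotic exit. Separating them requires following living nuclei.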